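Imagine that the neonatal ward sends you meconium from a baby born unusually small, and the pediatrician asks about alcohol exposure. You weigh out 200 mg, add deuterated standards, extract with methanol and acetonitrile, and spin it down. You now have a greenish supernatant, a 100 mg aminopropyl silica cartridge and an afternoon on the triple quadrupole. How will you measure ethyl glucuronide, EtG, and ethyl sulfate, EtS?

Your pKa table suggests ammonia in methanol, but that brings the meconium interferences off too. So change the solvent. On the loaded, methanol-washed, dried cartridge, 5:95 ammonium hydroxide (25% stock) in acetonitrile frees EtS while EtG and the dirt stay put.

Now, and only now, exploit acid strength. One percent formic acid in methanol removes the dirt and spares EtG. Discard it, rinse with methanol, dry, and collect EtG with three percent. Each portion is one milliliter, and you evaporate the two eluates separately. Remember that acetonitrile comes first, then one percent, then three.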